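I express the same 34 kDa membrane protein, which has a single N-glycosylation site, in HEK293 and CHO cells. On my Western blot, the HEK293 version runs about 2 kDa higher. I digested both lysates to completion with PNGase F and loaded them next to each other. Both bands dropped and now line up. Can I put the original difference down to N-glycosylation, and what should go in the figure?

Yes, that is the reasonable reading. Extra care is needed when an Endo H product is compared with a PNGase F product, because the single GlcNAc that Endo H leaves can hold a protein of this size slightly higher. You used PNGase F on both samples, and both responded, so neither product has that stub and no single-sugar calibration is needed. Show untreated and digested material from each cell line on one blot at similar intensities, and state that removing the N-glycan abolishes the visible difference in mobility.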